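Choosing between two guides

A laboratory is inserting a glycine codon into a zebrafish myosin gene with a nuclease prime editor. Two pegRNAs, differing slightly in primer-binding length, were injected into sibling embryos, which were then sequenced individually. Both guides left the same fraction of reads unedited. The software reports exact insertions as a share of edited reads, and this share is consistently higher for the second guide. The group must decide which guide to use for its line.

A hasty ranking by share of edited reads can mistake a loss of faulty alleles for a gain of correct ones. This happens when designs differ in total editing. An abasic spacer in a springRNA, for example, suppresses scaffold-containing products in embryos without detectably adding exact ones, so the share rises as its denominator falls.

Here, however, the unedited fractions match, and so the edited fractions match too. The quantity that matters for making a line is given by this relation:

Yield = (exact reads ÷ edited reads) × (edited reads ÷ all reads).

Since the last factor is the same for both guides, a higher reported share means a proportionally higher yield. The ordinary reading of the report is correct. Both candidates are also pegRNAs, so they already have the homology arm that favors exact insertion.

The laboratory should take the second guide, use its yield to decide how many embryos to raise, and outcross the adults as usual. Sequencing the offspring will establish which adults transmit the insertion.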